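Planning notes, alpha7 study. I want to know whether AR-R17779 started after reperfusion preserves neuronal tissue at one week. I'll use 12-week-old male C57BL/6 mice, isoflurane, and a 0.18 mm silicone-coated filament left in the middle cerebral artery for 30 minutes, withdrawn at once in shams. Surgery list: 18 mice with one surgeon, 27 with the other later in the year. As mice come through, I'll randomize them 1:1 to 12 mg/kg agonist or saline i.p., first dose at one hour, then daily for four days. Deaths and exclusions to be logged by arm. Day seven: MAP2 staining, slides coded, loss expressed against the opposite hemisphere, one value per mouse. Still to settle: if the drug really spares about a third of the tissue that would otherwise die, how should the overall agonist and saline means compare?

The list is split between two surgeons working months apart, and filament occlusion is sensitive to the operator. Small differences in insertion depth, anaesthesia time or temperature control could give the two series different average infarcts. To mimic or hide a drug effect, though, one surgeon's mice would have to fall mostly into one arm. I'm randomizing 1:1 as they come through, so each surgeon contributes about equally to agonist and saline, and the 18 versus 27 split weights both means alike.

As a rough illustration, suppose saline mice lose 24% of the hemisphere with the first surgeon and 34% with the second. Sparing a third brings those to about 16% and 23%. Pooled in the ratio 18 to 27, that gives 30% for saline and 20% for agonist, so the proportion spared is unchanged. A chance imbalance of a few mice would move that ten-point gap by only a point or two. A surgeon difference adds some scatter, but pooling is sound. Randomizing in small blocks and including surgeon as a term in the analysis will take care of it at no extra cost.

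The prediction is therefore that mean MAP2 loss with agonist should be about two thirds of the saline mean. That is a one-third relative reduction in lost tissue, so the gap in percentage points will depend on how large the saline lesions are. Shams should show essentially no loss and stay out of both stroke means. The observed ratio won't be exactly 0.67, and individual mice will overlap between arms, since 30-minute occlusions give variable lesions.

I'll plot one point per mouse and report both means, their difference and its 95% confidence interval, with deaths and exclusions by arm alongside. A clearly lower agonist mean would indicate that treatment begun after reperfusion preserves neuronal tissue at one week.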